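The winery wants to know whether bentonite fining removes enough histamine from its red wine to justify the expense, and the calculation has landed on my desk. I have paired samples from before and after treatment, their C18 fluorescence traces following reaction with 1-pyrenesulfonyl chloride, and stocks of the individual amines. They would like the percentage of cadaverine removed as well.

The pyrenesulfonyl label is what catches my eye. It can give histamine three widely spaced excimer peaks, all doubly labelled, while cadaverine gets one. Following just one could make a change in proportions look like removal. I'll run histamine by itself against a blank, since the pattern is not well established, and mark every excimer peak that grows with concentration, including early ones. The one just after cadaverine needs a resolution of at least 1.5, or it may corrupt that figure too. Then I'll sum histamine's areas in standards and wines before calculating removal.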